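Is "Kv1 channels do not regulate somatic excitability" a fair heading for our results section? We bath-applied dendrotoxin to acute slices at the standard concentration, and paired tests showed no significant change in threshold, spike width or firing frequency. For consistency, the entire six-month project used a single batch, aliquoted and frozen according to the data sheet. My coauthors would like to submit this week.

That heading could report a failed reagent as a fact about neurons. Following the data sheet does not ensure that dendrotoxin keeps its strength for months, and partial block can shrink a real contribution toward zero.

Plot each cell's response against days since reconstitution. A downward trend suggests decay, although a flat line means little without early recordings. Then try leftover toxin, using the original perfusion setup, on something that should respond, such as spontaneous inhibitory currents in Purkinje cells. Without that confirmation, null results from stock beyond roughly four weeks need repeating with a fresh batch. Four weeks is a cautious guess with no decay curve behind it, which is why the control matters more.

A nonsignificant test can also miss a genuine threshold shift of 1.5 to 4 mV. Compare averaged spikes at one dV/dt criterion, with interspike voltage matched by current injection, since depolarization can offset the decrease. Look at widths cell by cell, as opposite changes can cancel.

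If you submit now, give the aliquot ages and describe the finding as inconclusive.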